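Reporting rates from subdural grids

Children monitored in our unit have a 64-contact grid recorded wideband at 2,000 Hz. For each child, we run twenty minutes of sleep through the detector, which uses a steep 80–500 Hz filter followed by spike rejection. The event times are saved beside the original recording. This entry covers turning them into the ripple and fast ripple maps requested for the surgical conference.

1. Measure each event's spectrum on the unfiltered signal at its envelope maximum. Brief bursts below 80 Hz can survive both the filter and spike rejection, and filtering hides their true peaks.

2. Search from 60 to 500 Hz, handling any 60 Hz mains noise first. Starting at 80 Hz would still label those bursts as ripples.

3. Map peaks below 80 Hz separately as gamma. They can be about a fifth of detections and inflate ripple rates. Check each child's fraction, and keep these events, since they may mark epileptic tissue.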